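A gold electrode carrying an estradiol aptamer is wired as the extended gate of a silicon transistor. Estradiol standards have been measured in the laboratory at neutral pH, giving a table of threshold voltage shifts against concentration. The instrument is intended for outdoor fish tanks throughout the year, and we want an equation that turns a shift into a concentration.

Approximate the DNA as a layer of charge Q, thickness t, area A and permittivity ε. Its capacitance is εA/t, so it contributes a voltage of about Qt/(εA).

Neutral estradiol leaves Q unchanged. At concentration c, it occupies a fraction c/(K + c) of the aptamers, where K is the apparent dissociation constant. Holding ε and A fixed, the shift is

S = Smax·c/(K + c), with Smax ∝ Q·(t_bound − t_free)/(εA).

The decisive term is t_free, because the unbound conformations depend on temperature. Where it equals t_bound, the signal vanishes even at full occupancy. Where it crosses t_bound, the sign reverses. Subtracting a new baseline leaves this factor untouched, so the laboratory table cannot be assumed to hold outdoors.

We must therefore titrate in tank water at controlled temperatures spanning the seasons, fitting K and a signed Smax at each. Away from saturation and any silent window, rearrangement gives

c = K·S/(Smax − S),

with parameters measured at the tank's current temperature.

This rough model cannot yield thicknesses or predict whether this aptamer has a crossing. The titrations must settle that.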